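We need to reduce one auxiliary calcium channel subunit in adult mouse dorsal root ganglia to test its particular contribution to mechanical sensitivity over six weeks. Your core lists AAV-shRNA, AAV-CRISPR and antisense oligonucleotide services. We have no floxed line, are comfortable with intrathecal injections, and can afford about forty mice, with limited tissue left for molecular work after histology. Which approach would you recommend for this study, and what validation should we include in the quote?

I'd choose the antisense oligonucleotide. Intrathecal gapmers reach lumbar ganglia well, act within a week or two, and avoid AAV's uneven transduction and potential ganglion toxicity. The catch is that they also reach spinal cord and non-neuronal cells. If your claim must be specific to sensory neurons, choose AAV9 with a microRNA-embedded shRNA, allow three to four weeks for expression, and verify that the cord is spared. AAV-CRISPR gives mosaic editing that is hard to validate with little tissue.

Have the core screen candidates in culture and supply two nonoverlapping oligos plus a chemistry-matched nontargeting control. Spend about ten mice on a pilot of tolerability and two-week knockdown, starting around 30 to 100 micrograms in 5 microliters and aiming for at least 70% reduction. Randomize the other thirty into three groups of ten, balanced by sex, which will detect only fairly large effects. Budget for a repeat dose around week three, depending on chemistry.

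Take two von Frey baselines, then test weekly, blinded. Include rotarod, since motor impairment can masquerade as reduced sensitivity.

The quote should cover qPCR for the target and its related subunits in ganglia and spinal cord, because cross-silencing or compensation would undermine a subunit-specific conclusion. Add RNAscope with neuronal markers, protein staining if a knockout-validated antibody exists, and ATF3 and Iba1 for injury and inflammation. Ask for knockdown measurements at week six as well as in the pilot.

To stretch the tissue, perfuse with saline, freeze L3 to L5 from one side for RNA, and immersion-fix the other side. Every mouse then provides behavior, knockdown and histology.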